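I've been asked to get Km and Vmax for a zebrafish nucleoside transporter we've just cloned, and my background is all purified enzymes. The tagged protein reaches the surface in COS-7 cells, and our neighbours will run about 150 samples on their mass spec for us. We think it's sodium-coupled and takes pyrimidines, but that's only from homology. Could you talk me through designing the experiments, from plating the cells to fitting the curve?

Treat each well as a stopped enzyme assay, with empty-vector cells as the blank, and establish substrate and linearity before spending samples on a curve. I'd start with stable-isotope-labelled uridine, since cells contain their own, and a differently labelled internal standard.

Seed about 50,000 cells per well in 24-well plates, transfect the next day and assay 48 hours later. Use 140 mM NaCl, 5 mM KCl, 1 mM each of CaCl2 and MgCl2, 5 mM glucose and 10 mM HEPES, pH 7.4, at a fixed temperature (28°C suits zebrafish). Include 10 µM dipyridamole to block endogenous equilibrative transporters.

Rinse, preincubate for 10 minutes, then add 250 µL of substrate. Stop with three rapid ice-cold washes, extract in 80% methanol with internal standard, and dissolve the residue in NaOH for a protein assay.

I'd divide the samples this way, checking first whether standards count against your allowance.

- Spend 12 on 10 µM uridine for 2 minutes in duplicate, testing both cell groups with sodium, with NMDG replacing sodium, and with 1 mM competing thymidine. If there is no specific uptake, try omitting dipyridamole, a purine substrate or an untagged construct.
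- Spend 24 on time courses at 0.5, 1, 2 and 5 minutes, using 3 and 500 µM, with duplicate transporter wells and single controls. Choose a time that is linear at both and consumes under 10% of the substrate.
- Spend 72 on three independent transfections, each with eight concentrations from 1 to 500 µM and the same replication. Adjust after the first to span about 0.2 to 10 times Km.
- Keep the remaining 42 for standards and repeats.

Subtract a line fitted to the control rates, then fit Michaelis-Menten by nonlinear regression for each transfection. Report apparent Km, and Vmax in pmol/min/mg protein, which depends on expression and so isn't a kcat.

The main trap is phosphorylation, which hides transported uridine. Check labelled nucleotides in the pilot, and if they're substantial, shorten the incubation or use tritiated uridine, which counts everything retained.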